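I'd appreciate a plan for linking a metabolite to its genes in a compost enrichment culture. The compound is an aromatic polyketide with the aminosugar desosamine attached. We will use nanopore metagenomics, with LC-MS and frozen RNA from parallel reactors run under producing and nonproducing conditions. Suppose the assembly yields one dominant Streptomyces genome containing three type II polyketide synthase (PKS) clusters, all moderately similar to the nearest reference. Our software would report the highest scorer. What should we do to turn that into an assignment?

Have the software report all three. At moderate identity, a Streptomyces cluster can be the real producer despite scoring worse on every core gene. This holds for griseusin in the isolate CA-256286, where the competitor is also the only candidate with the cluster for auricin, a near structural relative, high in its hit list.

You may wonder what causes the reversal. One possibility is that core-gene similarity mostly records descent, and another is that the reference was attributed to the wrong product. Neither is established as the cause, and your choice of cluster doesn't require knowing.

That example concerns a pure culture, and laboratories differ in what they find, so your reactor RNA provides the key check.

1. Design RT-qPCR assays that distinguish the three ketosynthases from each other and from the rest of the metagenome. Compare matched producing and nonproducing reactors, normalizing to a stable transcript specific to this Streptomyces. A cluster that is alone in rising with the LC-MS signal is the likely origin.

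2. For a first hypothesis, try searching the whole assembly by tblastn with characterized desosamine pathway proteins. Look for their best hits next to a complete minimal PKS, meaning ketosynthase, chain length factor and acyl carrier protein. If one candidate alone has both, tentatively give it the backbone as well as the sugar before entertaining cooperation between clusters.

3. Disregard N-acetylcysteine adducts when selecting queries. They probably form through mycothiol's general detoxification role, and mycothiol genes can even sit inside a competing cluster.

4. Isolate the Streptomyces and establish conditions in which it produces the compound. Knock out the candidate's ketosynthase or chain length factor, check for disappearance of the product, and complement to check for recovery.

Thaw the RNA now, and give first place in testing to the locus that pairs a minimal PKS with desosamine genes, wherever the software ranks it.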